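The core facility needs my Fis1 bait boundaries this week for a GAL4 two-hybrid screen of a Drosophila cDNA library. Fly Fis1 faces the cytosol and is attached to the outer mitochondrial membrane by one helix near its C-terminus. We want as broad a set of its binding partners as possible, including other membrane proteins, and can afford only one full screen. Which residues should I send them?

The customary choice would be the cytosolic domain alone. But lettuce LsNAC069 loses real partners without its anchor region, and Fis1 might too. That region may form a binding site or bring partners together at a membrane, or loose helix association may contribute some signal.

I will request N-terminal GAL4 fusions of intact Fis1 and a deletion ending before the helix. We will compare expression, self-activation and binding to a likely partner, keeping any prey anchors intact. Provided it passes those checks, full-length Fis1 through its native stop gets the screen.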